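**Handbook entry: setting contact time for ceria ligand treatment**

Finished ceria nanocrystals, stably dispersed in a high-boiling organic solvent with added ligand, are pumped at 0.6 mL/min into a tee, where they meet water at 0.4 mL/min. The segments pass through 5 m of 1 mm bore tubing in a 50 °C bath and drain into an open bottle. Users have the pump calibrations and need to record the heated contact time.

Tube volume divided by flow gives the mean residence time as long as the streams keep their volume. That fails in ceria synthesis at 120–180 °C, where carrier water is purposely boiled because the steam appears to drive droplets onward and prevent clogs. Transit must then be measured with a tracer. This bath is at 50 °C, so both phases stay liquid and the ordinary calculation applies.

1. Add the two calibrated flows, because both liquids occupy the tube. The total, Q, is 1.0 mL/min.
2. Calculate the immersed volume as πr²L, because only that portion is heated. A radius of 0.05 cm and a length of 500 cm give 3.9 mL.
3. Divide the volume by Q and record about 3.9 minutes. No allowance for steam is needed.
4. Discard the first three coil volumes, so that the sample represents settled conditions.
5. For longer contact, lengthen the coil or slow both feeds in proportion, which preserves the ratio of the phases.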